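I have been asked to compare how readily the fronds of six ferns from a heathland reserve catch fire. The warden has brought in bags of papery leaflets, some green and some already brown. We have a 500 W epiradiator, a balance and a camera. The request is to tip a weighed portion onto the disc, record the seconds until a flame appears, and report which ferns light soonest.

These leaflets are as thin as grass blades, and fuel that fine can flame the moment it touches a 500 W disc. All six ferns could score almost zero, however many portions I burned. I need gentler heating first.

I will support the samples on 2-mm wire mesh about 1 cm above the disc, aiming for a thermocouple reading of 370–400 °C at the empty mesh and a steady upward airflow of 0.1 m/s. Each portion will be 0.2 g in 2-cm pieces, with green and brown material kept apart because moisture slows ignition.

Those settings rest on limited evidence from grasses, so I will try my thinnest brown and thickest green leaflets first. If the brown ones light immediately, the mesh goes up. If the green ones only smoulder, it comes down. Once both flame well after my hand has withdrawn, I will lock the height and count video frames from placement to first flame.

I should also tell the warden that leaflet delays cannot show how a whole stand will burn.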